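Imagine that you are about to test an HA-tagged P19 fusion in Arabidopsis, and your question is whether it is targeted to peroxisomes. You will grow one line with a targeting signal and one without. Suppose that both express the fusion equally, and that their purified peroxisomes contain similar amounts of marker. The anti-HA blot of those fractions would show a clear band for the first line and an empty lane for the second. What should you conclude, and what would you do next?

Accept the blot as good evidence of targeting, and carry on with the line. The band is clear and it depends on the signal. Equal expression tells you that the control had fusion available, and the marker tells you that its lane wasn't simply short of peroxisomes.

There is a time to be more careful. In Arabidopsis, a targeted protein with an HA-containing tag can deliver small RNA while remaining barely visible in peroxisomes, even with an antibody against the protein itself and plenty of it in total extract. Faced with that, you would load more for the fusion than for the marker, and probe fractions from both lines for a cargo that both contain. Cargo arriving only with the signal would save the line, whereas finding neither cargo nor protein would leave import unproven.

But all that work guards against rejecting a line over a weak band, and yours is easy to see. HA fusions can give perfectly good bands. Report signal-dependent targeting from the ordinary blot and move to your next experiment.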